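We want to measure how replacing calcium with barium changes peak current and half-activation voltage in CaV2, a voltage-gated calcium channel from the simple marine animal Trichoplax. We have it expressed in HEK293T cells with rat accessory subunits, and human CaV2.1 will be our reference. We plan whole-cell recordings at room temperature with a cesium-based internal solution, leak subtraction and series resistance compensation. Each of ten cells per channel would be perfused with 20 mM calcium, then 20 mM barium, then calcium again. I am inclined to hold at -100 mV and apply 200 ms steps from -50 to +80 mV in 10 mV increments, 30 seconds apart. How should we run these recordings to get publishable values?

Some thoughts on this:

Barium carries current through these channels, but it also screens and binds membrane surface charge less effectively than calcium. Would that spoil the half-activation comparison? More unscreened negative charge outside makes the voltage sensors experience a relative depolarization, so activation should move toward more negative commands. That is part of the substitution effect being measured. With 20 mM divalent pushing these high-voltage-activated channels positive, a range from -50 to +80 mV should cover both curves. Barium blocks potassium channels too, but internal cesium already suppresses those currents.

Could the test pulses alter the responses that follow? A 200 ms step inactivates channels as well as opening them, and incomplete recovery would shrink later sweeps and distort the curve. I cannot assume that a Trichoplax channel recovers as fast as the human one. Nor can I assume that it behaves alike in both solutions, since the permeating ion can influence gating. If barium responses alone faded, an ascending series would confuse pulse number with voltage, and returning to calcium might reveal nothing.

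Would waiting longer solve that? It would be the natural guess, and nothing in the set-up says otherwise. The answer is an empirical peculiarity, observed in experiments but not yet widely tested: this channel's barium currents keep dwindling across pulses despite rests of 30 to 60 seconds at -100 mV. Briefly driving the membrane far more negative prevents the loss, without affecting calcium currents or human CaV2.1.

Record your ten cells per channel with every test step immediately preceded by a 50 ms prepulse to -200 mV, retaining the 30-second intervals and calcium brackets. Beforehand, plot peak against pulse number at +10 mV, with and without the prepulse, and reject cells whose leak grows during recording. A flat barium plot with the prepulse would give me good confidence in the paired values.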